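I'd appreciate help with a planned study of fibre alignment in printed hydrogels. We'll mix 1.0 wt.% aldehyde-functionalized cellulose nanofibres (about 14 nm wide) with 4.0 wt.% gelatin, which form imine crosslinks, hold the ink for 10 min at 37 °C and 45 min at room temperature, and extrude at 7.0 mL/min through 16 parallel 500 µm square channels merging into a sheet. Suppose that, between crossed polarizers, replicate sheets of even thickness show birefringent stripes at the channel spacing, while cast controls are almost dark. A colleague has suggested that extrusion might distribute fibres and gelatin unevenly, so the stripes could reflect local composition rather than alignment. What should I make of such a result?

Brightness between crossed polarizers requires optical anisotropy. Randomly oriented fibres and relaxed gelatin remain dark whatever their proportions, so uneven composition could only modulate birefringence from material that is already oriented. To account for strong stripes, fibre concentration would have to vary substantially across each channel width. That is unlikely, because the fibres are premixed, far thinner than the channels and tied into the gelatin network by imine bonds, leaving little opportunity to segregate during a brief passage.

Orientation, by comparison, is readily produced. The flow gives a mean speed of about 29 mm/s and a wall shear rate of roughly 400 per second. Shear is high at the walls and low at the centre, so merging the streams should leave bands of differing alignment at the channel spacing, preserved by the gel.

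Strained gelatin could also contribute, and cast controls would not reveal this. However, cellulose at about 0.7% by volume, with an intrinsic birefringence of roughly 0.05, would give around 0.0001 even when only partly aligned. Residual stress in such a soft, dilute gelatin gel would probably give an order of magnitude less.

The stripes are therefore best read as extrusion-induced, periodically varying fibre alignment, with composition at most a minor influence. Rotating the sheet should give maximum brightness with the flow direction near 45° to the polarizers and near extinction when parallel, while a retardation plate can confirm the slow axis. Dark bands may contain either less ordered fibres or fibres oriented along the light path, so brightness alone should not be quoted as a degree of alignment.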